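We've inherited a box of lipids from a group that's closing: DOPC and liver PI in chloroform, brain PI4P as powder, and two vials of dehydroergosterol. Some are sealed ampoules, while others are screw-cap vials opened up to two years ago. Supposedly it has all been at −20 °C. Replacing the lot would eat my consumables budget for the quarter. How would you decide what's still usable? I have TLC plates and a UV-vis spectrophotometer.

I'd expect the sealed ampoules and most of the DOPC to be fine. Concentrate on opened DHE, PI and PI4P, which degrade more readily. Warm vials to room temperature before opening, and compare with sealed stock where possible.

- For DOPC and PI, run 10 to 20 µg on silica in chloroform/methanol/water (65:25:4) and stain with iodine. Reject anything with streaking, a slower lysolipid spot or fatty acid near the front.
- Dissolve PI4P in chloroform/methanol/water (20:9:1) and run it on an oxalate-treated plate in chloroform/methanol/4 M ammonia (9:7:2). A neighbouring PI lane reveals phosphate loss.
- Scan DHE in ethanol, protected from light. Expect peaks near 311, 325 and 340 nm, with an extinction coefficient around 11,000 M⁻¹ cm⁻¹ at 325 nm. Discard it if they are washed out.
- Scan PI in ethanol in a quartz cuvette, after evaporating the chloroform. A pronounced 234 nm band indicates oxidation, though this test tells you little about DOPC.

Opened vials may have lost solvent, so check concentrations by phosphate assay, or dry weight for plentiful DOPC. Store the keepers under argon in glass with PTFE-lined caps, and try them in a familiar assay. If anything is borderline, spend your money on DHE first, since it's your readout.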